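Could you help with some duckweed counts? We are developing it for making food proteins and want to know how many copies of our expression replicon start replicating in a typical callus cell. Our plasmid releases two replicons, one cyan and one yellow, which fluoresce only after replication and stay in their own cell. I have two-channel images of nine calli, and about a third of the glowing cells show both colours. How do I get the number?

Go back to the images and count cyan-only (C), yellow-only (Y) and double-positive (B) cells in each callus. Sharing a plasmid equalises delivery, but one replicon may still start far less often. That makes doubles scarce, so converting your one-third on a 50:50 assumption could halve the answer.

Assuming independent Poisson founding, the cyan mean is ln(1 + B/Y) and the yellow mean is ln(1 + B/C). Add them to get mean founders per cell, and divide the cyan mean by that sum to get its share. Report both, since the double-positive fraction alone gives only a lower bound.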